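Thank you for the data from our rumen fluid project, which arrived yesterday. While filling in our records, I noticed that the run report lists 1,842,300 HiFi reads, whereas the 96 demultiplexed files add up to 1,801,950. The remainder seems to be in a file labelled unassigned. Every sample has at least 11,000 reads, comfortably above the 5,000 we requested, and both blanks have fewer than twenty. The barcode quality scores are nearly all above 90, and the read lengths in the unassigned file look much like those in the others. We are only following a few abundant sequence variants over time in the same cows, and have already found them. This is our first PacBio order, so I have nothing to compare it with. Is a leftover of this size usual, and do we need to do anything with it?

Yes, this is entirely usual, and you don't need to do anything with it. The unassigned file holds 40,350 reads, or about 2.2% of the total, which is a small leftover for a run of 96 barcoded samples.

These are reads whose barcodes were incomplete, in an unexpected combination or too unclear to call, so the software set them aside rather than risk putting them in the wrong sample. Most are otherwise ordinary amplicons, which is why their lengths match the rest. With high barcode scores, nearly empty blanks and at least twice your requested depth, recovering them would add nothing to your study of abundant variants.

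For your records:

1. Note 1,842,300 HiFi reads in total, of which 1,801,950 (97.8%) were assigned.
2. Archive the unassigned file with the run report and barcode sheet, but leave it out of the analysis, taking care that your script doesn't pick it up as a 97th sample.

You can go ahead with the demultiplexed files as they are.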